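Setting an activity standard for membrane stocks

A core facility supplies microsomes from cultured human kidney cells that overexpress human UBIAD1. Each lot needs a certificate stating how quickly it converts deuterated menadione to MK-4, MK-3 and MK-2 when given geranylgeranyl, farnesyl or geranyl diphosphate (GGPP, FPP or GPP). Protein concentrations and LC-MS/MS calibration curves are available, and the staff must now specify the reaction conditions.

Specify magnesium separately for each donor. UbiA-family enzymes customarily receive millimolar MgCl₂, but human UBIAD1 in insect-cell microsomes, at about 100 nM donor, makes the most MK-4 with none added. Supplementation suppresses the GGPP reaction while stimulating the FPP and GPP reactions up to 30 mM. A single magnesium-rich recipe could therefore understate a lot's MK-4 activity.

Findings differ between laboratories and preparations, so establish the response of the kidney-cell material directly:

1. Prepare 1 mL reactions containing 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM deuterated menadione, 100 nM donor and 5 µg protein.
2. Test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂.
3. After three hours at 37 °C, stop with ethanol, add internal standard, extract with hexane and quantify.
4. For GGPP, calculate fractional loss as 1 − (supplemented rate / unsupplemented rate).

Adopt a supplement only where it increases product, and recheck the pH optimum. The certificate should state magnesium and pH beside each activity.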